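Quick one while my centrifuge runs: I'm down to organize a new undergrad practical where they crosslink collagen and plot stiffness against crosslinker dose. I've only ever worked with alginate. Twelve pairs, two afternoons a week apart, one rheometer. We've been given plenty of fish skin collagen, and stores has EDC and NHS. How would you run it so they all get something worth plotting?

I'd gel the collagen directly with crosslinker in week one and share the rheometer in week two. Fish collagen can denature around room temperature and may gel poorly, and these amounts are for acid-soluble tilapia, so pilot everything first.

- Give each pair 22, 40, 60, 80 or 100 mM final EDC in duplicate, with NHS at a tenth of that, for roughly 150 to 1,500 Pa. Much less EDC barely gels, more plateaus, and high NHS makes the trend irregular. Dissolve the EDC just before use because it hydrolyzes.
- Mix on ice with pH 3 collagen (3 mg/mL final), keeping NaCl constant. Don't neutralize, which promotes fibrils.
- Set overnight at 25°C, or cooler if your collagen denatures, then rinse and refrigerate in PBS.
- Measure and pool the results.

If rheometer time is short, precast neutralized 5 mg/mL discs and soak cool for two hours in 0, 2, 10, 25 and 50 mM EDC (EDC:NHS 5:2 molar, 50 mM MES, pH 5.5). Photograph under small weights and estimate modulus below 15% strain. If they're too fragile, use freeze-dried sponges, tested wet. Keep a spare crosslinked set for mishaps.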